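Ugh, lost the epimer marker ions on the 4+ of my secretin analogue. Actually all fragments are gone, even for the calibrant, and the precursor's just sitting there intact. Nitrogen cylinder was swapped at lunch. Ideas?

Your collision cell probably isn't getting nitrogen after the swap, which would explain intact precursors for both peptide and calibrant.

Check the collision gas pressure readback against this morning's. Make sure the cylinder and downstream valves are open, the cylinder is full and the right grade, and the regulator is at the instrument's specified pressure. Leak-check the disturbed fitting, purge the line as the manual directs, and re-enable the gas in software, since low pressure may have tripped it off.

Once pressure settles, test the calibrant, then your 4+ at the original settings. Don't raise the energy to compensate.

If pressure is normal but nothing fragments, confirm collision energy is actually applied and reload your tune file. After that, call service about the gas valve or cell electronics.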